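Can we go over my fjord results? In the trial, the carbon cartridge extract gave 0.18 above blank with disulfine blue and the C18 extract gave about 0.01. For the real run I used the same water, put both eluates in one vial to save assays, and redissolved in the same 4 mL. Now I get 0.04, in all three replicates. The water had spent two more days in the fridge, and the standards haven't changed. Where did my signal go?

Most likely the cationics are still in the vial, masked because you pooled the eluates. C18 mainly recovers anionics and nonionics, while carbon mainly recovers cationics and nonionics. Pooling undoes that partial separation, and the anionics probably pair with the cationics and keep them from binding disulfine blue. Even a small proportion of anionics can lower the reading substantially, and the C18 reading of 0.01 would not have revealed them. With the same water volume per cartridge and the same 4 mL, you would otherwise expect about 0.19.

Storage loss comes second, since cationics stick to bottles and particles even in the cold. Third is loss during drying or redissolving the larger residue. Agreement among the replicates makes a random slip unlikely.

I'd extract the stored water again, keep the eluates separate, and check in this order:

1. Assay carbon extract plus clean solvent, and the same amount of carbon extract plus C18 extract, at equal final volumes. If only the mixture is low, pooling is the cause. Half a portion of carbon extract should give about 0.09, so compare at trial strength if you can.
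2. Add C18 extract to a standard that reads about 0.2. A drop confirms masking, and you can do this straight away with any trial leftovers.
3. If the carbon extract alone is now low, rinse the emptied sample bottle and the drying vial separately with methanol and assay the rinses. Signal there shows where it stuck. In future, extract on the day of collection and redissolve in a little methanol first, matching the standards.
4. Take clean water through the carbon procedure, unless your trial blank already covered that. Cartridge bleed or amine additives in the eluent could have inflated the 0.18.

From now on, run each assay on both extracts separately, with a blank for each cartridge. If both cartridges received the same water in sequence, add the results as (C₁V₁ + C₂V₂)/V_sample, using each extract's concentration and redissolved volume. Even that may underestimate cationics, so carry a mixed standard in salt water through the procedure and report its recovery. Repeat any pooled nonionic measurements too, since cationics can inflate cobalt thiocyanate readings.

You may be able to rescue the pooled extracts for the cationic assay by passing them in methanol through a strong anion exchanger, alongside a spiked control. Don't report the 0.04 as a concentration meanwhile.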